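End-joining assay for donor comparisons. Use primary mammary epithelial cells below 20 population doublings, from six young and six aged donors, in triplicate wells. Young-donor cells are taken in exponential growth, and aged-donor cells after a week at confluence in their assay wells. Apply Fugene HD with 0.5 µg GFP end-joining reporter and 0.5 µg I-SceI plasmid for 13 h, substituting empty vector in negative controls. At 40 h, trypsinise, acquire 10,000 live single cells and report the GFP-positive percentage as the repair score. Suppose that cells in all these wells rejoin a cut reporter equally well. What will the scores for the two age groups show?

To turn green, a cell must take up both plasmids, get them into its nucleus, express I-SceI, and then cut, rejoin and express the reporter. Rejoining is equal by assumption, so I need to ask whether the other steps are equal too.

Fugene packages DNA for endocytosis, but does little to carry it through the nuclear envelope. Plasmids enter the nucleus most readily when that envelope breaks down at mitosis. Many of the exponentially growing young cells will divide during the experiment. After a week at confluence, the aged cells will be largely contact-inhibited, and their tightly joined monolayer will also expose less surface and take up complexes less readily. The same DNA dose is spread over more cells as well. Donor age might itself affect uptake a little, but this imposed difference in growth state could easily change productive transfection severalfold, as a rough estimate. That is as large as any plausible ageing effect.

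I also wonder about harvesting, since an old monolayer needs longer in trypsin and leaves more clumps, while Fugene may stress sparse cells more. Either could alter which cells reach the live singlet gate, but they would need to remove green cells quite selectively to rival the delivery effect. The empty-vector control only measures fluorescence without cutting, and acquiring 10,000 cells leaves all the untransfected ones in the denominator.

I therefore expect the aged group to score clearly lower, falsely suggesting an age-related repair defect. I would plate both groups at matched subconfluent density, confirm similar cycling with EdU, and cotransfect a constitutive red fluorescent plasmid, reporting GFP-positive cells among red-positive cells. Matching growth matters even with that marker, because it cannot fully correct for differences in plasmid dose per cell. With delivery matched, the scores should be similar.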